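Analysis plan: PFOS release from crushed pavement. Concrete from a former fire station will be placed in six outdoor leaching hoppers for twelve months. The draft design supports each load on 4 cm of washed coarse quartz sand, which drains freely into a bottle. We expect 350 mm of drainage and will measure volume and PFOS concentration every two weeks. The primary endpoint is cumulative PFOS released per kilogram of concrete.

The sand will be replaced with fine stainless mesh on a perforated plate. Drained sand holds PFOS at its air-water interfaces, so the bottles could miss most of what the concrete releases.

The drainage needed to cross a bed is D = L(θ + KA). With thickness L = 4 cm, water content θ = 0.07, interfacial partition coefficient K = 0.15 cm and interfacial area A = 43 cm⁻¹, D is about 260 mm, or 65 mm per centimetre. That is roughly three quarters of our expected drainage. Our limit for any support will be one tenth, or 35 mm. These inputs could be wrong severalfold, but the bed fails throughout the K range of 0.03–0.6 cm.

Because the mesh design is unvalidated, we will compare PFOS and bromide passage through a spare assembly under unsaturated flow at realistic rainfall rates. A flooded rinse would remove the interfaces and conceal retention.

At closure, we will extract each support with any water it holds and report that mass alongside PFOS in the concrete and leachate.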